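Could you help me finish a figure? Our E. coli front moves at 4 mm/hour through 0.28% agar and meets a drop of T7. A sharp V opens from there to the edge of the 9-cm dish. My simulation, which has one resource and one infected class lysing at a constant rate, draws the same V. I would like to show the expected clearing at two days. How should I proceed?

Test whether the V survives first. Attractant left in the killed zone can draw both flanks together, reducing the infection to a thin traveling streak. Your dish ends too soon to show this, and both model simplifications can suppress it, so their agreement proves little.

Split the resource into nutrient and attractant. Use 1/CV² infection stages, where CV is latency's coefficient of variation; 0.2 means 25 stages. Then film a corner-inoculated, oil-covered 24-cm plate for 48 hours. Call the gap steady only when its width levels off and infection keeps pace with the front.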